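Living things arrive at a test already shaped by where they have been, and treating them alike from then on doesn't undo it. Leave Arabidopsis seedlings in tiny wells for three extra days, and their daily rhythms, recorded afterwards in darkness, run late and are weaker. The instrument and settings are unchanged, and the cause is unknown.

Something similar happens with mice that watch others get a tone and a shock, and then undergo that training themselves. Observers caged singly from a day before watching freeze less than those left with companions. Again we can't say why. What connects plant and mouse is a holding period that seems to lie outside the experiment, yet changes its outcome.

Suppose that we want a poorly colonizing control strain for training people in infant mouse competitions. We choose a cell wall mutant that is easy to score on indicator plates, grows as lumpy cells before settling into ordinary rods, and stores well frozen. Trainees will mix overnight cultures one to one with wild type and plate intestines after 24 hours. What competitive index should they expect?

Find the holding period. It is the night in the culture tube, our counterpart of the well and the cage. The seedlings and mice might lead you to predict worse performance, but they only tell us where to look. This mutant looks healthier after waiting, and may face bile before it becomes lumpy again, though that explanation hasn't been tested. The index could be surprisingly close to one, and trainees would blame their technique.

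Overnight cells can show less than a twofold deficit where exponential cells show about fiftyfold. We can't assume those sizes for our mutant, so before training anyone, compete it both ways, with wild type in the matching phase. Confirm the shapes at dosing, keep viable doses equal, and divide each output ratio by its own plated input. Then write the expected index into the protocol together with the growth phase that produces it.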